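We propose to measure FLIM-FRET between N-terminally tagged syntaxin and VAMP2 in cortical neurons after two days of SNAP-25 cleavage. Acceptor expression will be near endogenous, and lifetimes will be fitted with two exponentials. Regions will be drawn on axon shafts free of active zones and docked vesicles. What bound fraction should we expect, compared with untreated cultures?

The proposal uses closeness of two proteins to follow a complex that needs three. A partial assembly can keep such a signal alive after the complete one is lost, provided that something sustains it where one is looking.

In boutons, something does. With one SNARE cleaved, the other two remain about 12–16% bound there, probably because the active zone promotes binary complexes. The chosen regions, however, contain neither active zones nor docked vesicles. Their signal comes from post-fusion cis complexes, which nearly disappear within two days of blocked exocytosis.

The straightforward prediction therefore holds. The authors should expect a fall from roughly 22% bound to near background, and can proceed as written.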